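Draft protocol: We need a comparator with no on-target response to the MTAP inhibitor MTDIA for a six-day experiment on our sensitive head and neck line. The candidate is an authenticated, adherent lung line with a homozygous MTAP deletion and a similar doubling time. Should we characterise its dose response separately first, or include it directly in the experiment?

Comments: Accepting a negative on a fast responder's schedule can mistake delay for inability. With MTAP inhibitors, lines that look untouched at six days can have nanomolar IC50s by day 12, possibly after compensating with more enzyme. MTAP-positive comparators therefore need about twelve days of testing with added methylthioadenosine (MTA).

A late on-target response still requires a target, though, and this line has none. Waiting cannot reveal one, so include it directly.

1. Seed both lines so that controls keep growing for six days.
2. Give both the same inhibitor series with 20 µM MTA, including MTA-only wells.
3. Count on day 6, normalising each line to its own MTA-only wells.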